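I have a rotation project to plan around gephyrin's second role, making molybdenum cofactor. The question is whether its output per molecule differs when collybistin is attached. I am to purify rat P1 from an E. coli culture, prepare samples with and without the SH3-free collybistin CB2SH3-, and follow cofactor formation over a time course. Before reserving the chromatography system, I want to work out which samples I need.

An activity reading averages over all the gephyrin in the tube, so it tells me about bound collybistin only if a good share is actually bound. That makes my choice of fractions critical. Lipid-free trimers show no complex by size exclusion. They might bind weakly, but I could not interpret an unchanged rate from them. Higher oligomers both assemble and retain enzyme activity, so the material I would normally bin is what I need.

First, I will collect the preparative peak near 1.2 MDa apparent mass, and store the 315 kDa trimers separately.

Second, I will try both pools with collybistin, using 1.5 nmol of each protein in 90 µL. Parallel tubes will get 1.5 nmol of Folch fraction I in dodecyl maltoside (DDM) micelles. Folch brings trimers up to about the yield of lipid-free higher oligomers, and higher oligomers with Folch do best.

Third, after 30 minutes on ice, I will run them on Superose 6 at 4°C, with 0.01% DDM in the buffer wherever lipid is used. Each protein also gets its own matched run, particularly because Folch displaces collybistin's peak.

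Fourth, I will put the void fractions on a gel. I need both bands there, and if either protein alone gives a similar void peak, I must sort out aggregation before continuing.

Fifth, I will quantify gephyrin in the complex against gel standards, since void elution reveals no stoichiometry. My reference must be the same amount from the same pool, with identical lipid and detergent, or I could credit collybistin with their effects.

Last, assembly at other concentrations is an open question, so I will check co-elution at my assay dilution before measuring rates.

I will base the time course on lipid-free higher oligomers, with and without collybistin, and add Folch to both arms if I need more complex.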